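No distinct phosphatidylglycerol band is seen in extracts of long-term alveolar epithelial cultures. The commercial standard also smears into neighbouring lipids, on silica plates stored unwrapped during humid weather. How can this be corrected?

Damp silica is the likeliest cause. Since the standard also smears, fix the separation before judging the cultures.

1. Prewash plates in 1:1 chloroform and methanol, air dry in the hood, then activate at 110 °C for an hour. Cool and store them in a desiccator.
2. Make fresh solvent, such as chloroform, methanol and acetic acid at 65:25:10, and equilibrate a paper-lined tank for 30 to 60 minutes.
3. Spot about 5 µg of standard on a reactivated plate and a newly opened one, and develop promptly. Tight spots on both mean the problem is solved. If only the new plate works, replace the old stock. If both smear, try fresh standard at a lower load.
4. If spots are sharp but overlap, dip plates in about 2% boric acid in ethanol before drying and activating, which shifts phosphatidylglycerol relative to its neighbours. Two-dimensional TLC is the fallback.

Once the standard runs cleanly, run the extract with and without added standard and visualise with primuline. If only the spiked lane shows a band, the cultures probably contain very little phosphatidylglycerol, which is common as type II cells lose their phenotype in long-term culture. Compare with freshly isolated cells or lavage lipid, and pool dishes or use LC-MS to measure what remains. If your cells are A549s, compare with a harvest four to seven days after seeding, since their phosphatidylglycerol synthesis can almost stop after three to four weeks without passaging.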